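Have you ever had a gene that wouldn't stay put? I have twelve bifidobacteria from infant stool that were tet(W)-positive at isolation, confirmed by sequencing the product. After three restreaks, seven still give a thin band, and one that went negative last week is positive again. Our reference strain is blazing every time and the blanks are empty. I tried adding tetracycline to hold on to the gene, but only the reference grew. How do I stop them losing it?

I doubt they ever had it. Faint, intermittent bands and no growth on tetracycline suggest stray template, and sequencing the product can't show that it came from your cells.

One likely source is your reference strain or old amplicon entering during DNA preparation, which PCR blanks miss. Stool DNA or a minority carrier is also possible, and trace signals can come and go through several restreaks.

Extract fresh single colonies and your earliest stocks away from the reference, using new reagents, filter tips and extraction blanks. Compare tet(W) with a single-copy gene such as tuf by qPCR. True carriers should resemble the reference, at roughly one or more copies per genome, while traces will lag by about ten cycles or more. Real loss would show as carrier levels in the early stocks only. Without qPCR, dilute the templates a thousandfold, which should remove only trace bands, and confirm any remaining positives by genome sequencing.

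Also plate your earliest stocks heavily on your tetracycline medium. Purify and retest anything that grows, and if nothing does, record them as susceptible.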